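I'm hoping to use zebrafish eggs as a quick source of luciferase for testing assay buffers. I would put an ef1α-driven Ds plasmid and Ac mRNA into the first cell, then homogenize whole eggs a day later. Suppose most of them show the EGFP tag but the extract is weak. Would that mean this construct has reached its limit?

Not necessarily, because most eggs can fluoresce even when yield is low. In Cab medaka, an ef1αA Ds plasmid with Ac mRNA gives about 3.5 times the one-day lysate activity when injected into yolk instead of cytoplasm. That gain may not transfer to zebrafish, so test it.

Split a few one-cell clutches among yolk injection, cytoplasmic injection and no injection. Start from the medaka dose, 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA, matching volumes. Adopt whichever site gives more activity above background per injected egg, counting those that die.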